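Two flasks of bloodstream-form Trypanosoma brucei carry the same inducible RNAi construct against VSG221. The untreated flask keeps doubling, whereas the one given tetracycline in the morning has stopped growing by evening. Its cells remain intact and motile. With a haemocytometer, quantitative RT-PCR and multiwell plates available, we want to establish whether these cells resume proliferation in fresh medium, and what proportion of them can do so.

Induce with doxycycline at the lowest concentration that gives full arrest, searching around 300 pg/ml. The reasons follow from how the counts arise.

Arrest saturates as the dose rises, but the amount left after washing keeps increasing. Anything above saturation therefore adds only a risk of continued silencing. Tetracycline can saturate arrest near 2 ng/ml, making the customary 1 µg/ml about 500 times more than necessary. Its instability and weaker binding might seem to favour it for washout, but a minimum dose must also work reliably. Doxycycline is reportedly steadier and, at this level, still permits recovery. The evidence is limited to one line, and harm from excess inducer is inferred, so check your own cells.

1. Locate saturation. In medium with tetracycline-free serum, run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside routine induction. Accept the lowest dose matching full induction in each repeat. You know it is the minimum only when a lower dose falls short.

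2. Apply that dose for 12 hours at about 3×10^5 cells per ml. Spin down, wash with 20 ml of medium and return the cells to inducer-free medium containing their selection drugs.

3. Because the target takes time to return, measure counts and mRNA for at least three days. Allow roughly a day for growth and two to three days for normal mRNA.

4. Because cells that have escaped RNAi also fill a flask, challenge the recovered culture with 1 µg/ml tetracycline. It should arrest like the original line.

5. Because a few prompt survivors can mimic a whole population recovering late, plate tenfold dilutions at washout, alongside washed, uninduced cells. With n cells per well and cloning efficiency e, the Poisson fraction of empty wells is P = exp(−ne), so e = −ln(P)/n. Divide the induced efficiency by the control value to estimate the proportion recovering, which may be only a few percent.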